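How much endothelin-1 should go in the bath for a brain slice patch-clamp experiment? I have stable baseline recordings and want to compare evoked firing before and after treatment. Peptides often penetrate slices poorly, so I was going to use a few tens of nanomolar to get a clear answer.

Use about 200 pM or less. Endothelin-1 constricts a slice's surviving vessels, and at 1 nM or higher you can lose both recording stability and spikes. Total silence then tells you nothing reliable about neuronal receptors, even with vehicle and antagonist controls.

Watch a large nearby vessel during application, and take the highest dose that leaves it unchanged while series resistance holds within 15% of baseline for 30 minutes. Cells should remain able to fire. This ceiling rests on limited amygdala work, so verify it in your tissue.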